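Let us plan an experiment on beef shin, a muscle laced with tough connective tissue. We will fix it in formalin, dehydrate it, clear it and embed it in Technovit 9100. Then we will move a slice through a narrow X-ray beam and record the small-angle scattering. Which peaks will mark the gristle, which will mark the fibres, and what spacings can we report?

You probably expect the gristle's peaks to last best. Ethanol alone would encourage you, since it removes muscle peaks and spares collagen's higher orders. Yet after this embedding, collagen's D-period peaks are gone, and the myofibril peaks are there, broadened, at about 1.4 times native q. Nobody knows why the collagen signal goes, but you cannot conclude that the collagen has gone with it.

Only a little tissue has been examined, so check your own protocol. From one shin, scan an untouched piece, a piece stopped just short of embedding, and a finished block. Put visible gristle in each, cover a wide q range, and use your real thickness and exposure.

Look at summed meridional and equatorial profiles before fitting. For the block, try two Gaussians at 1.4 times the reference muscle positions, and require a fitted ratio near √3. Those spacings, roughly 30% smaller, describe processed tissue.

To see both components near their native spacings, we will leave our shin unembedded, fix it in refrigerated formalin, and seal it against drying.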